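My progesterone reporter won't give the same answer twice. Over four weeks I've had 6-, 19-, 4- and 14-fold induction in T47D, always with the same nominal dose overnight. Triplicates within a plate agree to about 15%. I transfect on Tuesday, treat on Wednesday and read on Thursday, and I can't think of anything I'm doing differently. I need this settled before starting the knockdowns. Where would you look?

I'd look first at the state of the cells before transfection. Tight triplicates point to something shared by the whole plate, and progesterone receptor levels in T47D can shift with density, passage and estrogen exposure, even on a fixed weekly schedule.

Start by comparing the raw counts from your four runs, including Renilla if you have it. High vehicle readings in the poor weeks suggest background activation, while low treated readings suggest less responsive cells or weak hormone. If Renilla fell too, suspect transfection.

These are the causes I'd work through, in order:

- The cultures may differ from week to week. Split the source flask on a fixed day, harvest at 70 to 80% confluence and seed counted cells within a narrow passage range. Use one serum lot and a fixed 24 to 48 hours in phenol red-free medium with charcoal-stripped serum before treatment.
- The delivered dose may vary. Progesterone sticks to plastic, ethanol stocks evaporate, and T47D cells metabolize it overnight. Dilute freshly from single-use aliquots and fix the treatment time. Try 10 nM R5020, which is more stable and should be saturating.
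- Transfection may be uneven between weeks. Use one plasmid prep and keep the DNA amount, reagent ratio and complexing time constant. Check that vehicle wells read well above untransfected cells, since a denominator near background makes fold induction erratic.

Next week, transfect cells from a subconfluent flask and a crowded one side by side. Give each vehicle, your usual dose from old and fresh stocks, and 10 nM R5020. A difference between flasks even with R5020 implicates the cells, while a difference between stocks implicates the hormone. Save some cells for a receptor western.

If it still wanders, thaw an early passage and bank enough to start each experiment from a matched vial, or make a stable reporter pool. Some variation will remain, so express each knockdown relative to a nontargeting control on the same plate.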